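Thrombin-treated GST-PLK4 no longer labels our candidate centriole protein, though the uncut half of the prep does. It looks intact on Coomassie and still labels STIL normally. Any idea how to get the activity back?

There may be no intrinsic activity to get back. Your PLK4 still labels STIL, so the candidate signal may depend on the GST preparation. GST might alter conformation, help a weak substrate bind through dimerisation, or bring a contaminant along. The fixable alternative is leftover thrombin cutting the candidate, so check its band after the reaction, remembering that losing a short phosphorylated tail may barely shift it. Thrombin could also have nicked a docking region in PLK4.

1. Compare mock-treated uncut kinase alone, with thrombin added as the reaction starts, and with thrombin pretreated with 1 mM AEBSF or PMSF. If only active thrombin abolishes labelling, suspect carryover.
2. In the same experiment, treat the cleaved kinase with inhibitor before adding the candidate. If labelling returns, clean the prep over benzamidine Sepharose, or move to a PreScission site.
3. If inhibition doesn't help, titrate both preps at matched molarity, up to three to ten times your usual amount. Compare their candidate-to-STIL signal ratios at 2 to 5 minutes, since a saturated STIL signal can hide lost activity.
4. Make His-tagged PLK4 that includes the polo boxes and test it uncut on both substrates. Candidate labelling by that version, but not its kinase-dead mutant, shows GST isn't required.

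If only the GST fusion labels the candidate, report the activity as dependent on that preparation. A kinase-dead fusion can't settle this, because it loses genuine and tag-enabled activity alike, so hold off on site mapping with the uncut enzyme. If the candidate itself has a thrombin-cleavable tag, check that first, because the phosphate may have been on the tag or linker all along.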